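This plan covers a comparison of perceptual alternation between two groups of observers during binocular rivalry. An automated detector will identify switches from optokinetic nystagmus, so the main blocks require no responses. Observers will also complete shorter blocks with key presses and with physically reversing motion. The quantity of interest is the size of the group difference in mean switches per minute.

We will first fit measured rate = h × reference rate + f in each group, using key presses and confirming with physical reversals. Correlation alone is insufficient: catching only a fraction h of switches while adding f false ones per minute can overcount slow observers and undercount fast ones, narrowing the difference without any selective loss of brief percepts.

Given common errors, we will report the raw difference and that difference divided by h. Otherwise, each group's rates become (measured − f)/h. The model is provisional, so we will check corrected rates against withheld reference counts.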